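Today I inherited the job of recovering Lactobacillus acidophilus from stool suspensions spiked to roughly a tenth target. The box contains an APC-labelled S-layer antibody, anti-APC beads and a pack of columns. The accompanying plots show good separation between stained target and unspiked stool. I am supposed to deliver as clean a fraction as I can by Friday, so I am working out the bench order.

Those plots tell me what the antibody binds, but stool bacteria stuck to my target could still ride through every column wash. I need to detach them first. Once antibody and beads are on, I'll remove the serum buffer so it cannot block digestion, give the pellet 15 minutes in 0.25% trypsin-EDTA at 37 °C, and only then load it. The signal and magnetic hold should survive, though few reagents have been tried. I'll keep an untreated half, sequence both eluates, and cut the time if I lose target cells.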